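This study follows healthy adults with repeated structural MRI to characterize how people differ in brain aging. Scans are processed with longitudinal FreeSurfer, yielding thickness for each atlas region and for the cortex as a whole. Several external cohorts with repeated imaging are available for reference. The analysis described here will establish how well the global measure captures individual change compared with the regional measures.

We expect mean thickness to rank near or just above the median region, because averaging lowers true slope variance and error roughly proportionally. Ranking by error alone would therefore overrate it.

Reliability will be S/(S + E/T). S is the variance of covariate-adjusted slopes, in percent per year, from at least four scans spanning more than four years. E is half the variance of percentage differences between rescans days to weeks apart. T is the sum of squared, mean-centered scan times. Because rankings generalize poorly, we will estimate S and E from multiple cohorts and report each combination.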